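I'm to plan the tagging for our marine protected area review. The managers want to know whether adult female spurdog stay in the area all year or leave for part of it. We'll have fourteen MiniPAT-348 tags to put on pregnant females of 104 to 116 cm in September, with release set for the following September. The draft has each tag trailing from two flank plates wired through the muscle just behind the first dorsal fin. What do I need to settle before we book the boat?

The attachment site comes first. Wires in that muscle can work their way out, taking plates, harness and tag with them. I should expect most tags to go at around six or seven months, though that timing comes from just one season. My records would stop in March or April, and I couldn't say anything about summer residency.

So I'll move the plates forward, one on each side below the fin, until the front wire crosses the cartilage where the first dorsal spine starts. That can hold this tag for a full year on females like ours.

Before sailing, I'll locate the cartilage and vertebral column in a carcass of similar size. Each shark needs two 45 × 10 × 2 mm plastic plates, 3 mm silicone pads, 0.8 mm stainless steel wire and a 1 mm braided nylon harness. The front needle goes flank to flank through the cartilage, clear of the vertebrae, and the second goes through the muscle behind, matching the plate holes. Then I draw the wire through and secure the plates, with just enough loop for the tag to trail clear of the fin. I'll redraw the deck diagram with the forward position today.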